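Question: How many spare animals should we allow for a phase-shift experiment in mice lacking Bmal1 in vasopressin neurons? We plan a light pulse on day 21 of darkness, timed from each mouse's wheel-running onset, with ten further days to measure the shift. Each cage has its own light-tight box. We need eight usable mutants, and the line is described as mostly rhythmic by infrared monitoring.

Best answer: Pulses spilling onto neighbours would ordinarily be the worry, but separate boxes prevent that.

Your numbers, though, rely on a frail rhythm remaining usable late in an assay other than the one that characterised it. Persistence doesn't reliably transfer between readouts. Estimating your yield from infrared could leave you with hardly any onsets to time a pulse from, and those from unrepresentative mice.

These mutants generally keep weak home-cage rhythms, but most can lose rhythmic running by days 10–20, however well wheels work in normal mice. The effect is unexplained and not every lab agrees, so pilot it before ordering spares. Record running and motion together, without pulses, for your full 31 days. Compare first-week and final-week periodograms for each mutant and control. If running rhythms fade, see whether motion gives a usable phase marker. Then size the cohort from the fraction still scorable, with your chosen marker, in the last week.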